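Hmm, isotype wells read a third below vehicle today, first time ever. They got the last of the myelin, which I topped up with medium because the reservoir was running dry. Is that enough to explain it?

Yes, very likely. Topping up diluted the myelin, and below saturation the signal roughly follows the dose. One part medium to two parts remaining suspension would be enough to put you about a third down, and an isotype that has always matched vehicle is unlikely to have suddenly become inhibitory.

If you have images, look at the first scan for fewer myelin particles in those wells, with similar cell numbers. Any isotype wells filled before the top-up should match vehicle, and any other wells filled afterwards should also be low.

Don't normalise to the affected wells today, since that would make an inactive antibody look like a 1.5-fold increase, and don't scale them up by a guessed dilution. Note the top-up and exclude them. You can still compare test antibody with vehicle if both received the original suspension, but the isotype comparison needs repeating.

Next time, make about 20% extra myelin on top of the reservoir's dead volume, remix between dispenses, and spread each condition across the loading order so that no group gets all the dregs. Only if the isotype reads low again with equal myelin would I try a fresh aliquot.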